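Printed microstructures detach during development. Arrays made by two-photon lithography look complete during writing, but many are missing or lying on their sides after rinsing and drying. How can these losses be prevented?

The likeliest cause is poor anchoring. Start writing 0.5 to 1 µm inside the substrate, and find the interface at each position, since tilt can leave structures floating. For acrylate resists, plasma clean the glass and treat it with 3-(trimethoxysilyl)propyl methacrylate. Add base pads under narrow features.

Drying is the other main suspect, so inspect the array while it is still in the final rinse. Structures already missing need better anchoring and gentler solvent exchanges. If they stand while wet and fall afterwards, capillary forces are responsible. Keep them submerged between baths, skip the nitrogen gun, and finish in a low surface tension hydrofluoroether, or use critical point drying for slender designs.

If the survivors look soft or warped, raise the laser power by 10 to 20%.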